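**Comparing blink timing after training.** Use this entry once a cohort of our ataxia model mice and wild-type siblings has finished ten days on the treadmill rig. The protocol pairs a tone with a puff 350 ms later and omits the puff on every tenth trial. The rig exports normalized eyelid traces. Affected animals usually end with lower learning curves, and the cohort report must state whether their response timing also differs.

1. Extract onset, peak time and amplitude from omission trials with flat baselines and closure over 0.1. Search somewhat beyond 350 ms to capture late peaks.

2. Display amplitude versus latency by genotype, alongside day-one and stimulus-free detections. Small, untimed fidgets also pass 0.1, and their greater share in poor learners makes simple averages misleading.

3. **Always put trial amplitude in the main model when learning differs.** Use `latency ~ genotype + amplitude + factor(day) + (1|mouse) + (1|mouse:day)` separately for onset and peak, so that like-sized blinks are compared. Avoid centering within mouse or genotype, which defeats the correction.

4. Confirm that amplitudes overlap, because the model otherwise extrapolates. Fit a spline if the relationship is curved.

5. Repeat with a threshold above the fidgets, set on blinded data. Differences that remain among large, similar blinks support a timing defect.

6. Compare per-mouse latency standard deviation divided by mean at both thresholds, because step 3 leaves the added scatter.

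7. Tabulate frequency, amplitude, and timing with and without adjustment, giving confidence intervals. Adjustment can mask a real combined change.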